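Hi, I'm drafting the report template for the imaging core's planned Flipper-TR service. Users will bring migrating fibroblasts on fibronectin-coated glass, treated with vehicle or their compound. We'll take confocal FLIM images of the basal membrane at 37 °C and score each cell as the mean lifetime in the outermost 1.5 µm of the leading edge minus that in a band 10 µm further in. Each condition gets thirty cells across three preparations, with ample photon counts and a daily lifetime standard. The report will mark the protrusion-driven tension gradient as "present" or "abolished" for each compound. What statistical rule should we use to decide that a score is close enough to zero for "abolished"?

A nonsignificant difference from zero would reward noisy data, so I need an equivalence test, with preparations as the replicates. But that only helps if a cell without a protrusion-driven gradient would actually score zero.

Ample photons make fitting noise a minor concern, and the daily standard and within-cell subtraction take care of drift. A uniform lifetime shift from the vehicle or from the probe inserting into the membrane should also largely cancel. Anything that differs between the two regions will remain.

Flipper-TR reports lipid packing, which depends on composition as well as tension. The fibronectin-coated glass supports migration, but it also clusters integrins and organizes the adjacent membrane, and adhesions at the edge differ from those 10 µm inward. The confocal section adds another asymmetry. A lamellipodium is much thinner than the axial resolution, so the edge measurement includes both upper and lower membranes, while the inner band may contain less upper membrane and some internalized probe. I therefore have no reason to expect zero when protrusion stops. A fully effective compound could leave an offset and be marked “present”, while an opposing change in packing could cancel a surviving gradient. More cells would not fix either error.

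The service needs a measured baseline. I would include in each preparation a reference with protrusion arrested, confirming by time-lapse that the edge has stopped while remaining spread and attached. I would then require the 90% confidence interval for compound minus reference to lie within a preset margin, perhaps a quarter of the vehicle-to-reference difference established in a pilot. That fraction is a judgment, and three preparations will often leave the result inconclusive, which the template must allow.

Testing against zero carries too much risk of a wrong mechanistic label. I would use equivalence to the arrested reference, provided vehicle clearly separates from it, and replace “abolished” with “lifetime gradient reduced to the protrusion-arrested level”.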